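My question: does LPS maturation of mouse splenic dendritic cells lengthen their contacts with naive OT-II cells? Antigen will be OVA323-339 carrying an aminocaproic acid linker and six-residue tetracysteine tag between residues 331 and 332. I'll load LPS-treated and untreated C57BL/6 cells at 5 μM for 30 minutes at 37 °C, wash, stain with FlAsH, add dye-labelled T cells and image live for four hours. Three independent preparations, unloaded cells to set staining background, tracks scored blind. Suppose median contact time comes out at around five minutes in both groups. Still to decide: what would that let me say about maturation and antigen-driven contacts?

I am borrowing a contact assay built around native OVA323-339, and it relies on the peptide sitting in the I-Ab groove with the right side chains facing the OT-II receptor. Class II grooves are open at both ends, so they often tolerate terminal tags. The central nine or so residues, however, must lie in an uninterrupted register.

Does my peptide preserve that? The native sequence is ISQAVHAAHAEINEAGR, and OT-II recognises a core at approximately 329-337. An insertion between His331 and Ala332 puts a flexible linker and six extra residues inside that core, separating positions that must be read together. To retain recognition, the insert would have to loop out while leaving both anchoring and the receptor surface intact. That seems very unlikely, especially with FlAsH attached. Binding in another register would not restore the OT-II epitope, and neither would proteolytic trimming.

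Would my controls reveal this? Unloaded cells only establish staining background. Loaded cells could fluoresce brightly because they have bound or endocytosed the peptide, without displaying anything OT-II can recognise. Meanwhile, five minutes is about what I would expect from naive T cells scanning without antigen. With a functional peptide at 5 μM, mature dendritic cells should hold many of them for tens of minutes to hours.

So I would read five minutes in both groups as a probable failure to present a recognisable epitope. It would suggest that LPS has little effect on baseline scanning, but would say nothing about its effect on antigen-driven contacts. I would move the linker and tag to a terminus, then compare the FlAsH-labelled version with native peptide in an OT-II CD69 or proliferation titration. I would repeat the imaging with native-peptide and no-peptide contact measurements for both maturation states. If I only need contact duration, native peptide alone will serve as the antigen.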